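Dear Mira,

Two blank stains might persuade you that a mouse makes none of its engineered proline-arginine repeat protein. Yet antibodies to both tag and repeat can miss it in sections while denatured extracts reveal it, possibly because its shape hides it. Tests with a common requirement can fail together.

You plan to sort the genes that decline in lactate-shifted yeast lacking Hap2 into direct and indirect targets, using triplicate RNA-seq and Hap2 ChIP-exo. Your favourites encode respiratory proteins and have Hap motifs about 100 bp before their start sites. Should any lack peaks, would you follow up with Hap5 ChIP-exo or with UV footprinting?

Changing subunits is like changing stains: whatever defeated the first attempt may also defeat the second. Both pull-downs need a crosslinked complex that an antibody can reach. ChIP-exo misses about a third of occupied Hap2/3/5 sites, often near start sites, possibly because initiation machinery interferes. You could confidently dismiss real targets.

Choose footprinting, which needs neither crosslinking nor antibodies. Consult other good ChIP datasets first, but keep Hap2-dependent genes with proximal motifs as candidates even after two negatives. Then map pyrimidine dimers deeply, with replicates, in irradiated cells and irradiated naked DNA. Look for the difference that known sites show at your motifs, and check that it disappears in the deletion strain.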